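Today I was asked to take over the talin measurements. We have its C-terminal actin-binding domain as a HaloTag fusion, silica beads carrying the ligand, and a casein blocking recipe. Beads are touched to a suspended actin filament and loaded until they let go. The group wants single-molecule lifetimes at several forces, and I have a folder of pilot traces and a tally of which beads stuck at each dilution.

What does a mark in that tally mean? The chemistry is covalent, but some talin could simply be lying on the casein. It would probably grab actin once and come off the bead. That would earn a full mark in the tally, and its lifetime could be too short because anchor and bond failure rates add. The tally is most at risk, since a one-off bead weighs as much there as a bead giving dozens of events.

So my first job is a batch with no ligand, taken through the same casein, complete talin fusion, washes and assay. I will run protein-free beads too, though they cannot answer this question. The concern rests on qualitative controls with one protein, so I need my own measure of it.

Next I will rescore, demanding two separate loaded events per active bead. One-timers get their own column and stay in the total, but their lifetimes go. If ligand-free beads meet my standard, I need better washes or a higher bar.

Real molecules need time to repeat. With k taken from repeaters, my chance of missing one in time T is exp(−kT)(1 + kT). If k were one per minute, six minutes of confirmed filament contact would keep that below 2%.

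Then I will dilute to an active fraction f around 0.1. Using λ = −ln(1 − f), the multiply occupied share of active beads is 1 − λexp(−λ)/f, roughly 5%. I will redo that with one-timers included, to be cautious.

For lifetimes, I want tens of events per bead, all ending in one step. Multistep beads still count toward f, and I will compare their share with that 5%.

Before reporting, I need mocks that almost never pass, activity that climbs with concentration, and matching lifetimes between beads. If pulling ruins the domain or rebinding is unobservably slow, I cannot use this rule. Nor does any of it exclude a talin dimer.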